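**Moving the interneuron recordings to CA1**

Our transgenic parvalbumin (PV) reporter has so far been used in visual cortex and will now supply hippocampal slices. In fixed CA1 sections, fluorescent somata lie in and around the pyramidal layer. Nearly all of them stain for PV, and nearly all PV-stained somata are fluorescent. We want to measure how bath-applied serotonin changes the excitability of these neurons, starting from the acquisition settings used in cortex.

1. **Review the histology before choosing settings.** A reporter that becomes sparse or shifts layers in a new region may be marking a different kind of neuron, which makes its familiar physiology misleading. Here, fluorescence and PV staining overlap almost completely in both directions. The line captures the local PV population, so proceed normally.

2. **Load the cortical fast-spiking settings.** CA1 PV cells also typically fire brief spikes at high rates, so retain 50 kHz acquisition.

3. **Scale the test pulse to each cell.** Divide the deflection you want by the measured resistance. For example, 5 mV at 100 MΩ requires 50 pA. This accommodates ordinary variation between neurons.

4. **Collect a stable baseline.** Repeat a series of increasing current steps over several minutes, so that drift is not mistaken for a drug response.

5. **Repeat the series in serotonin and after washout.** Identical stimuli let each neuron serve as its own control.

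6. **Attribute the findings to CA1 PV interneurons.** The staining supports that name without a separate classification experiment.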